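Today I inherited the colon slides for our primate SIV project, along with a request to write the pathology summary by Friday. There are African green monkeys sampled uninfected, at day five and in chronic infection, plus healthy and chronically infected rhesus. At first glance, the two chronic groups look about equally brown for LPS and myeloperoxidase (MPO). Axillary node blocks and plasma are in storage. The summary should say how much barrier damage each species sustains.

Equal brownness does not establish equal damage, so I should pull the uninfected green monkey slides first. This species can look like a chronically infected rhesus while perfectly healthy, whereas healthy rhesus have little LPS and virtually no MPO-positive cells in the colon. Perhaps green monkey phagocytes hold LPS harmlessly, but that idea is untested.

I will average percent positive area over about ten fields at 200× per animal and ask whether infection moves each species beyond its own normal spread. Day five stays separate, since a passing MPO rise is expected then.

Next I need direct evidence. I will order claudin-3 and calculate the damaged percentage of epithelial length. The nodes get LPS and E. coli stains, and plasma LPS, soluble CD14 and intestinal fatty acid-binding protein will provide a cross-check.

If the green monkeys show steady staining, an unbroken lining and nearly empty nodes, I will write that their barrier holds. I will not quote a fold difference between species, because none is well established and our staining batches may differ.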